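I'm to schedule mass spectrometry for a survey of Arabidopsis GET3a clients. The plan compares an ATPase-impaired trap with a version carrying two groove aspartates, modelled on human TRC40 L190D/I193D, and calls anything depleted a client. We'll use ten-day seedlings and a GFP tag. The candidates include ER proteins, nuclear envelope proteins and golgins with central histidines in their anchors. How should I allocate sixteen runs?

Before counting replicates, I notice that one crippled variant sets the zero for every candidate. Crippled systems often keep working, and unevenly. Repressed T7 promoters in bacteria still leak, with strong ones leaking most, so no single background fits them all.

If my groove mutant still holds the golgins, their depletion will be slight or absent, and I'll strike off real clients. Eight replicates per bait would only make me more confident in the mistake.

In human TRC40, those aspartates change selectivity, losing ordinary clients while retaining or enriching golgins with a central transmembrane histidine. Charge is the suspected reason, and I don't know that the plant protein behaves alike. I'll therefore give four runs each to a tag-only control, the trap, the aspartate version and a version with lysines at the same positions. I'll flag the histidine anchors beforehand, normalise to bait and look for gains as well as losses. Anything lost only with lysines stays listed as a possible groove client, to be confirmed by blotting.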